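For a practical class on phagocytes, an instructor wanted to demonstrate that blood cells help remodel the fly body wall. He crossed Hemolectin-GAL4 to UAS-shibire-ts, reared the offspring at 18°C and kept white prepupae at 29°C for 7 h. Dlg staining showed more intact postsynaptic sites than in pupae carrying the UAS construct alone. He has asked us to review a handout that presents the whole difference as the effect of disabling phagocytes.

Driver stocks can stall junction dismantling even when they have no effector to drive. The glial line repo-GAL4 can stall half or more while UAS-only pupae look nearly normal, and Hemolectin-GAL4 may stall around a third. The latter estimate is weakly supported, so he needs to test his own stock before using the handout.

He should run Hemolectin-GAL4 × background strain together with the experimental and UAS-only crosses. After the same temperature shift, he should count junctions on muscle 4 in A3 whose boutons retain continuous Dlg without filopodia. The figure to teach is the experimental proportion minus whichever control is higher, with an interval that allows for several junctions coming from one pupa.

If the driver accounts for much of the arrest, he should backcross it or try Collagen-GAL4 or Peroxidasin-GAL4. These can have very low baselines, but each needs its own driver-only cross from the outset. Agreement between drivers, with developmental landmarks on schedule, would make a sound demonstration.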